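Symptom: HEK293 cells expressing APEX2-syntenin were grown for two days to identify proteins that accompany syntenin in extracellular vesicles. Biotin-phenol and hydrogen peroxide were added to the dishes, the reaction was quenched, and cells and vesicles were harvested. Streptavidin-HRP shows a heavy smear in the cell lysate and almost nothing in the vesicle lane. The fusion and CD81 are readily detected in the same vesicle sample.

Likely cause: The vesicles were still dispersed in medium during the reaction. Under those conditions, cells can label well while vesicles carrying the enzyme acquire no detectable biotin. Dilution is suspected, although peroxide consumption and radical quenching may contribute. Concentrating afterwards cannot supply the missing label.

Remedy: Pellet the vesicles before labelling them.

1. Collect untreated conditioned medium, and label the cells separately.
2. Clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes.
3. Concentrate about tenfold by ultrafiltration and pellet by polymer precipitation.
4. Cover the unlysed pellet with 500 µM biotin-phenol for 30 minutes, then add H2O2 to 1 mM for one minute. Avoid dislodging it.
5. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, then lyse in RIPA containing these quenchers.

Verification: This remedy rests on limited, qualitative evidence, so include a pellet given no peroxide. Proceed when the labelled pellet gives a clearly stronger smear than that control.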